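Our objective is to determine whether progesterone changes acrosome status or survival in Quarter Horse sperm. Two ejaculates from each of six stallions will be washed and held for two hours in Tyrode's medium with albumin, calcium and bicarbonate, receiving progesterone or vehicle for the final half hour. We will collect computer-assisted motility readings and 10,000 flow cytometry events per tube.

Samples will be stained for viability, fixed and disaggregated before acquisition. If they were run live, agglutinated motile sperm would fall outside the gate, lowering apparent membrane integrity by roughly 20–30 points and exaggerating total acrosome reaction.

One million sperm in 1 mL of Dulbecco's PBS will receive 1 µL of fixable red viability dye for 30 minutes in darkness, then 145 µL of 16% paraformaldehyde. This preserves the viability signal through the harsh steps that follow. Within six hours of refrigeration, cells will be washed, treated with 1% Triton X-100 for 10 minutes, washed again, and resuspended in Accumax. After 10 minutes with FITC-PSA at about 37.5 µg/mL, they will be diluted with more Accumax and acquired. Low viability dye signal denotes intact membranes, and low PSA signal denotes reacted acrosomes.

Tubes whose integrity trails motility by much more than four points will be examined for clumps. We will compare intact, total reacted and live reacted percentages within ejaculates, accounting for stallion. Whether clumping also distorts the live reacted percentage remains uncertain.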